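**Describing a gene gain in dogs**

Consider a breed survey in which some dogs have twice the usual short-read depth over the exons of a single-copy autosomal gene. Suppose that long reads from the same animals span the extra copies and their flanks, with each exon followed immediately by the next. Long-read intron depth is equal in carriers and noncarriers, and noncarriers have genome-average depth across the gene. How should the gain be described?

A complete duplicate can be mistaken for a retrocopy when the judgment rests on short-read depth alone. Here, long reads traverse the extra copies and show directly joined exons, with no surplus over the introns. The ordinary interpretation is therefore correct.

To count the copies, scale each dog's depth by its genome-wide mean and divide the carrier value by the noncarrier value. The exon ratio R is 2, so 2R − 2 gives two extra copies. Describe the gain as approximately two retrocopies per diploid genome.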